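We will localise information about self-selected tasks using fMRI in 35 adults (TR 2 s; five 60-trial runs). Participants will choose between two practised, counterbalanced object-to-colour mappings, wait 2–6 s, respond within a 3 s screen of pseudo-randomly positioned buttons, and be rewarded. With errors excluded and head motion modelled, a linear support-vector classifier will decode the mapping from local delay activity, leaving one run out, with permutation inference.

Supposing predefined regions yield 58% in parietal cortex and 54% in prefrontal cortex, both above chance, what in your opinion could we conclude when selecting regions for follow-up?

The classifier is trained within each participant, so it can exploit any consistent difference between the mappings, including one being slower for that person. Counterbalancing does not cancel this, because accuracy rises whichever mapping is slower. The question is whether such differences could plausibly produce these results.

That seems unlikely here. The mappings are practised and have the same structure, errors are excluded, and the decoded period precedes the response. Unpredictable button positions prevent participants from preparing a particular movement. The slow haemodynamic response does blur neighbouring events, but the variable delay helps separate maintenance from execution.

Size also counts against it. As a rough illustration, a 30 ms difference between mappings against a trial-to-trial standard deviation of 300 ms would support only about 52% single-trial classification, even if reaction time were read out perfectly. Averaging trials would raise that figure, but delay-period fMRI offers only a weak, noisy reflection of a later response time. Explaining the decoding this way would require substantial, consistent differences in many participants, and nothing in the design suggests them.

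We could therefore conclude that delay activity in both the parietal and prefrontal regions carries information about which task was chosen. Accuracies of 54–58% are ordinary for abstract task rules, and predefined regions, held-out runs and permutation inference are a sound basis for that conclusion.

Both regions should go forward. Parietal cortex gives the numerically stronger readout and is a sensible first choice if the follow-up simply needs the most decodable signal, although a paired comparison would be needed to call the four-point advantage reliable. Accuracy also depends on voxel number, noise and the spatial arrangement of neurons, so the gap does not rank the regions' importance to the task and gives no reason to drop prefrontal cortex.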